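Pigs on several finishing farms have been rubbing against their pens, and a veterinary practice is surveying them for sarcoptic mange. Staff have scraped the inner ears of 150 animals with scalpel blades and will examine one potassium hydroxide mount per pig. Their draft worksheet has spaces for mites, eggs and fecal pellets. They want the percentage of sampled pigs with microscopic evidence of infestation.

Consider what happens to the evidence before anyone sees it. Hatching turns an egg into an open shell, and a scalpel can turn a mite into pieces. Among N slides, therefore, A hold largely intact mites, complete eggs or pellet piles, while another B hold only fragments. The draft worksheet invites the answer A/N, although the quantity wanted is (A + B)/N. Searching longer cannot recover B if readers regard it as dirt.

To measure B, give fragments two spaces of their own. Define mite fragments as separated legs, mouthparts or body pieces, and eggshell fragments as split shells, single halves, slivers or scraps. Teach these from reference pictures and scan at 100×. Require two experienced readers to agree when pellet piles are the only finding.

Report both fractions. Have slivers and scraps photographed and checked, and show the result without slides that depend on them.

In human scabies, B may approach a third of positives, on limited evidence. Pigs may differ, so rely on your own B. An empty slide does not rule out mange.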